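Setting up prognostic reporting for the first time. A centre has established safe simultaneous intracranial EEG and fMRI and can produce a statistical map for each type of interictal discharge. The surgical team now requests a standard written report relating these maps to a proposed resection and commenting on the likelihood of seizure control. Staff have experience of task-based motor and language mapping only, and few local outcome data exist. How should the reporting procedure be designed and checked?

I would issue a structured concordance report with a qualitative prognostic comment, labelled investigational. The maps cannot yet support individual probabilities of seizure freedom.

Fix the method beforehand, including the haemodynamic model, threshold (for example, z above 3.1 with cluster-corrected p below 0.05), motion limits, minimum event count and how clearly a peak must dominate to justify prognostic comment. Unlike task mapping, the analysis depends on EEG marking, so have an epileptologist classify discharges and nominate the clinically relevant type before seeing any maps. The surgeon should outline the resection beforehand too.

For each discharge type, report the contacts, event count, data quality, peak location, sign and strength, distance to the resection in millimetres, and competing clusters. Show electrode dropout on the overlays. Conclude concordant if the resection includes the dominant peak, and discordant only if it spares every significant cluster. Call it indeterminate if it takes only the main cluster's edge or a weaker cluster, since dropout can fragment or weaken the true source and these patients may do well. Treat an empty map as uninformative.

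Use standard wording, such as: "Removing the dominant peak favours a better outcome, but does not ensure seizure freedom. Sparing every cluster suggests a poorer outcome and warrants multidisciplinary review, but does not alone justify extending surgery. Partial overlap supports no prediction."

Before launch, have two readers independently report 10 to 20 cases blind to outcome, borrowed if necessary, and ask an experienced centre to review them. Rerun some with shuffled event times to check false positives, and at other thresholds to check category stability. Once live, require two signatures, lock reports before surgery, and audit against the actual cavity and one-year outcome, recording whether the report changed the plan. These distinctions may not hold at every centre, so audit each category separately.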